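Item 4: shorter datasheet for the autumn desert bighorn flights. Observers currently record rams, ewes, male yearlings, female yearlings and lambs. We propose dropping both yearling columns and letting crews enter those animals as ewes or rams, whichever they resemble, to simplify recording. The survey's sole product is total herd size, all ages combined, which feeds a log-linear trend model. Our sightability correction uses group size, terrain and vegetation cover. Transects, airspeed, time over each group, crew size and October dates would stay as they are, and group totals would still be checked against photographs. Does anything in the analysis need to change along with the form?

What a crew actually records is a detected group of sheep, divided among columns. What the trend model receives is the sum of those columns, corrected for missed groups and added across the survey. The shorter form can therefore affect the trend only by changing the sum, the chance of detection or the correction.

Does the sum change? A yearling male entered as a ewe is misclassified, but he is still one sheep. Crews have an explicit place to put every yearling, so there is little reason for ambiguous animals to be dropped or entered twice. If someone does slip while adjusting to the form, the existing comparison with photographs checks exactly the number that matters.

Might simpler recording make crews find more sheep? That could create a false increase if the saved effort became extra searching or a different flight pattern. But time over each group, airspeed, transects and crew size are all fixed, and classification happens after a group has been spotted. Keeping the October dates also avoids introducing a seasonal shift in grouping or habitat use.

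The correction is where a hidden dependence on age or sex would most plausibly sit. If it used group composition, moving yearlings into adult columns could change the weight assigned to a group. It uses only group size, terrain and vegetation cover, however, so the same animals on the same slope receive the same correction under either form. Old and new estimates remain comparable, leaving nothing for a calibration flight or a break term in the model to resolve.

Is anything lost? The ewe and ram columns will now include yearlings, so ratios built from them would differ in meaning from earlier ones, and yearling recruitment could no longer be read from the sheets. That would matter for a demographic survey, but this one produces only total herd size, with all ages combined.

Nothing in the analysis needs to change. Drop the two columns and keep the present sightability correction and trend model.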